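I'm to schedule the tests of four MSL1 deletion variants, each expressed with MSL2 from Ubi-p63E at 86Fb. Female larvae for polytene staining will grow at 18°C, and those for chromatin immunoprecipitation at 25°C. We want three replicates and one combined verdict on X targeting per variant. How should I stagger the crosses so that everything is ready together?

Each verdict would draw on two incubators, as though the animals in them were interchangeable. But temperature can shift how much protein a transgene yields, and a surplus can compensate for a partly defective protein.

Here a weak variant might coat the X on spreads, yet give poor enrichment in the warmer larvae. I could blame the immunoprecipitation and call the deleted region dispensable.

GAL4 habits would have me expect less protein in the cold, but Ubi-driven MSL1 and MSL2 at this site are more abundant at 18°C. Why, and by how much, isn't known. For my deletions it remains a suspicion, so the calendar needs room to test it.

I'll book three independent rearings at each temperature, starting the cool ones about five days earlier, with full-length controls at matching copy number. I'll blot the assayed tissues from female larvae for both proteins against twofold dilutions, and divide the normalised signal at 18°C by that at 25°C. A confidence interval for the log ratio above zero would support an increase. I'll also reserve 25°C larvae for spreads, and give no verdict until targeting is checked at that shared temperature.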